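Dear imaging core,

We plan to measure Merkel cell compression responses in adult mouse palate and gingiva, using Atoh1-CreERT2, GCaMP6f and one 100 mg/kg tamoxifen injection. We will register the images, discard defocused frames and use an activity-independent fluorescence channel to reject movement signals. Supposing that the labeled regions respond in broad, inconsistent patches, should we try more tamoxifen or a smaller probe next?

Dear colleagues,

Movement is the usual worry when pressing on tissue, but your registration and reference channel already address it.

Our concern is that one genetic label, with a record built in skin, will identify your cells in a different epithelium. Selectivity holds only among the cells originally surveyed, and elsewhere others may qualify. People reprogramming rat fat stromal cells find this when markers of myelin-forming cells appear even in their untreated cultures, making conversion look commoner than it is.

Your counterpart to those unconverted cells is the surrounding epithelium. Its calcium signals would be real, pass every movement control, and be filed as Merkel responses. A smaller probe would not tell you whose they were.

In adult oral epithelium, Atoh1-CreERT2 can label mostly non-Merkel cells, and those also respond to compression. The labeling evidence is limited, but the extra cells may descend from Atoh1-expressing progenitors, so more tamoxifen is unlikely to help.

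We suggest VGLUT3-Cre with GCaMP6f next. Send us whole mounts from each region stained for GFP and keratin 8, and we will divide double-positive cells by all GFP-positive cells, looking for roughly 95%. Then analyze individual cell bodies about 9–12 µm wide, exclude irregular patches, and in gingiva keep only the clustered cells.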